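When does a trusted signal stop meaning what it did? In yeast meiosis, release of the protein Cdc14 announces chromosome separation. Without the checkpoint protein Mad2, release often precedes that stage, for reasons still unknown, and separation gets scored too early.

In rat fat cells being reprogrammed into myelin-forming cells, the factor Sox10 alone switches on the identity marker O4. Incompletely converted cells then pass as successes. These cases share a pattern, if not a mechanism: the treatment changes the indicator.

**Exercise**

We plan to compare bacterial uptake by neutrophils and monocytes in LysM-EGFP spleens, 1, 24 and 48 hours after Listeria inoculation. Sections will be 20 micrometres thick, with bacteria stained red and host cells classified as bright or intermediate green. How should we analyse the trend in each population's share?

**Solution**

One classification spans a changing condition, so drift in the indicator could masquerade as a trend. Infection acts here as the mutation and Sox10 did. Once it is established, splenic neutrophils and monocytes have largely overlapping EGFP levels. Bacteria might appear to change hosts, in either direction, merely because cells change categories.

The resting distinction is usable only at times when independent markers support it. Before fitting anything, compare EGFP by cytometry in Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes, both CD11b-positive, at every time point and in uninfected controls. Fit subset trends only from sections carrying another identifying label. Otherwise, report pooled myelomonocytic uptake.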